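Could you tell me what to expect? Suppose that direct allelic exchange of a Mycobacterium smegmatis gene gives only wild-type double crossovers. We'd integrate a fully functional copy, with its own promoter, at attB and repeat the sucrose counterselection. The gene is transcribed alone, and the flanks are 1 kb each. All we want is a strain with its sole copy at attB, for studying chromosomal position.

This resembles a familiar trap, in which a missing result is trusted although the assay demands more than the property of interest. T cells, for instance, can recognise normal tissue without making the cytokine used to detect recognition. Likewise, a viable null may fail to arise, compete or survive sucrose, so recovery only in a merodiploid can falsely suggest essentiality.

That could well happen with your gene, but you only want to relocate it. Whether the second copy supports growth itself or just helps cells through the procedure, it will be there throughout and will stay in your finished strain.

With a sound deletion construct, expect a mixture of wild-type and deleted native loci. Genotype as usual, keep a confirmed deletion with its attB copy intact, and start your position experiments.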